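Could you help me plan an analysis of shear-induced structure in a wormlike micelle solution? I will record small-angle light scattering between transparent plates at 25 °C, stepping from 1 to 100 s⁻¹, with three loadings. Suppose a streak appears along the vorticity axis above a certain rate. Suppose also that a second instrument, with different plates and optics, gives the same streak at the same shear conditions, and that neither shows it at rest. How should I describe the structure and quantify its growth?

Treat the streak as scattering from domains elongated along the flow, and analyze the whole azimuth.

Such a streak needs a second look when it could belong to one apparatus. Plates and optics can produce vorticity streaks that come and go as a glass plate turns, which is why empty-cell images through a full revolution normally come first. In your case, two instruments with different plates and optics agree on both the streak and the conditions that bring it out, and both lose it at rest. That ties it to the solution. Masking it would throw away your signal.

1. On each instrument, hold beam position, polarizers, exposure and gain constant, with the brightest pattern below saturation.
2. Calculate the shear rate at the beam as Ωr/h, where Ω is the relative angular speed of the plates in radians per second, r is the beam's distance from the axis and h is the gap.
3. At each rate, wait for a steady pattern, average several frames and subtract the camera's dark image.
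4. Choose one band of scattering vectors outside the beamstop. Average over it in equal angular bins to obtain I(φ), with φ = 0° along the flow.
5. Calculate A = −Σ I(φ) cos 2φ / Σ I(φ) around the complete circle. This is zero for an isotropic pattern and approaches one when a narrow vorticity streak dominates.
6. Plot A against shear rate, showing the spread among your three loadings. Take the onset as the lowest rate at which A consistently exceeds its resting value by more than that spread.

Report that onset and the growth of A as the development of flow-elongated domains, with the streak left unmasked.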